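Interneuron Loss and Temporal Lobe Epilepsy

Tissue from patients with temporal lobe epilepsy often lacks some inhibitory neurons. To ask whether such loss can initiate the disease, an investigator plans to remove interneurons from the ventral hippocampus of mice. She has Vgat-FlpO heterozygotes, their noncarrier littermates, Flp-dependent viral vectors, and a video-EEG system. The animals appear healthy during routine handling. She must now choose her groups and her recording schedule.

Vgat-FlpO heterozygotes can have spontaneous seizures after injection and implantation even when no cells are ablated. More than half may be affected despite looking normal beforehand, and their seizure rates can resemble those found weeks after ablation. Comparing carriers with noncarriers can therefore greatly overstate the effect of cell loss. The insertion may impair inhibition, but the evidence rests on one colony, and surgical injury or another mutation could contribute. Measure the background locally.

1. Randomize carrier littermates to ablation or control treatment, with identical surgery. This is the comparison that matters most. Present noncarriers separately.

2. Make ablation a separate event, for example by expressing the diphtheria toxin receptor and dosing later. Include receptor-expressing carriers given saline and reporter-expressing carriers given toxin. A directly lethal vector injected at implantation permits no clean baseline, making carriers given control virus indispensable.

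3. After two weeks of recovery, obtain at least seven days of continuous baseline video-EEG. At r seizures per day, the probability of observing none in T days is exp(−rT), or about one half for a week at 0.1 per day. Record longer if seizures are rare or clustered.

4. Continue through ablation and at least four further weeks, analyzing each separately. Severe early clusters may give way to a lull and then only a modest excess.

5. Calculate the effect on seizure frequency as (mean change from baseline in ablated carriers) − (mean change from baseline in control carriers).

6. Verify that control rates hold steady, and examine whether baseline frequency predicts the response.

Where baseline seizures occur, ablation can at most be said to worsen epilepsy. Without baselines or carrier controls, its effect cannot be distinguished from the line's susceptibility, whatever the histology shows. Even in a controlled experiment, prolonged early seizures may promote later ones. Concern about the line recedes if well-monitored, identically operated carriers stay free of seizures.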